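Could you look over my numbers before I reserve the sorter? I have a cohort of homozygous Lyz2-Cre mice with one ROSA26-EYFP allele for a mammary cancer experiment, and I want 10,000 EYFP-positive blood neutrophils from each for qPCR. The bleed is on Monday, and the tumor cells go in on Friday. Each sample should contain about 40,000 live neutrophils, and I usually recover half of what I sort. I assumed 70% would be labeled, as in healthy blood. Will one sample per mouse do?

Go ahead with one sample per mouse. Cells × labeled fraction × recovery gives 40,000 × 0.7 × 0.5 = 14,000, comfortably above your target.

Healthy blood figures can mislead when the neutrophils come from inside a tumor, where labeling may be three- to fourfold lower even with two Cre copies. You are bleeding before implantation, so the ordinary 60–80% applies, and even its low end yields 12,000 cells.

Not every lab sees the drop in tumors, so measure it yourself if you later sort from them. Monday's plan needs no change.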